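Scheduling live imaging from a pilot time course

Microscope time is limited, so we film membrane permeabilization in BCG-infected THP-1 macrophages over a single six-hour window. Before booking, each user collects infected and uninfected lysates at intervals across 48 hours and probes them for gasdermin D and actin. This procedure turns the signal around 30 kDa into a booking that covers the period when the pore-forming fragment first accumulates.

1. Blot the time course with a positive control in an adjacent lane, because molecular weight alone cannot locate the fragment you want. Make it by exposing differentiated THP-1 cells to LPS (four hours, 100 ng/mL), followed by nigericin (30 minutes, 20 µM).

2. Spread out the 30–32 kDa region on a 12% Bis-Tris gel and use short exposures. Infected cells may contain two fragments here, both detectable with independent antibodies, although only one matches the pore-forming product.

3. At each time, find the band level with the control fragment. Resolve doubtful cases by loading control and sample together, which removes lane-to-lane distortion.

4. Plot that band divided by actin, and book around its first sustained rise above uninfected cells. A curve of the combined signal could follow the other fragment and send you to the microscope at the wrong time.

5. Plot any unmatched band separately. It is poorly characterized, so check its timing in your own samples.

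6. Film GSDMD knockout cells alongside, because infected cells can take up dye and die independently of this protein even when it is cleaved.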